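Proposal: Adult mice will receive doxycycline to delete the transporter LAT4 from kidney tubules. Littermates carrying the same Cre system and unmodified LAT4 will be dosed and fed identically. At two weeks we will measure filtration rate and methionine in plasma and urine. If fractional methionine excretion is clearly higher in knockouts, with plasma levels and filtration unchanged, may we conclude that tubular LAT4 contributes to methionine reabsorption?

Review: Kidney effects of doxycycline or Cre are the natural objection, but your controls share both exposures.

I also considered that the target is being called absent soon after its production stops. Leftover activity tends to pull a disabled system toward normal. It is likely here, since cortex retains around 70% of its LAT4 protein at two weeks and is largely depleted by five with a booster. An early measurement could therefore miss a defect or understate it.

To mislead you, however, that remainder needs a claim resting on a negative result or on the size of the effect. Yours rests on an increase and asserts only a contribution. Surviving LAT4 could narrow the gap between the groups but could not create it. Keep the two-week collection and, if excretion rises as described, report that tubular LAT4 contributes to methionine reabsorption.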